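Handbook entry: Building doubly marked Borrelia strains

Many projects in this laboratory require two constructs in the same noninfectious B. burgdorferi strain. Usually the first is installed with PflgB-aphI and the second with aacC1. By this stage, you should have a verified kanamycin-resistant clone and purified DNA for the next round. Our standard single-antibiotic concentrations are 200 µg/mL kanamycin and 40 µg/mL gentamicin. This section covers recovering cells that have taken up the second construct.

Use at least 80 µg/mL gentamicin with 200 µg/mL kanamycin, and verify the dose on your marked clone beforehand. PflgB-aphI alone can increase the gentamicin minimum inhibitory concentration (MIC) from approximately 20 to 80 µg/mL, making the standard dose unreliable.

1. Grow your clone, an unmarked strain, and an aacC1 strain. They reveal the selection floor, baseline sensitivity, and available headroom, respectively.
2. Prepare twofold gentamicin dilutions in duplicate. Add 100 µL of cells at 20,000/mL to 100 µL of double-strength drug, so inocula match.
3. After at least four days at 34°C and 5% CO2, inspect five or more dark-field views per well. Any motility counts as growth.
4. Wait several additional days, because slow growth turns the medium orange or yellow late. Record the lowest red, motility-free concentration as the MIC.
5. Select at or above your clone's MIC and far below the aacC1 strain's. Twice the clone's value offers a plausible but unproven cushion.
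6. Maintain a density-matched no-DNA control throughout and confirm candidates by PCR, because real selections involve more cells and longer incubation.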